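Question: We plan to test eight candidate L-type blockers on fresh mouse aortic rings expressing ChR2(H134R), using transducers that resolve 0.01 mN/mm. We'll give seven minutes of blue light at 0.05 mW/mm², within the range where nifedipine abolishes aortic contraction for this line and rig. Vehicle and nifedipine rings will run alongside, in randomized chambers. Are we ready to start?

Best answer: Many would fear too small a signal, but you can expect around 1 mN/mm, a hundred times your resolution.

Judging one pathway by a downstream response is risky whenever another pathway can sustain that response. With ChR2 this happens under bright illumination, which probably drives enough calcium through the opsin to leave force almost intact despite L-type block. Real blockers then look ineffective, which is why intensity is chosen from light-response curves with and without saturating nifedipine.

For that to mislead you, some contraction would have to survive L-type block at your setting, and nifedipine abolishes it. You are also below the roughly 0.1 mW/mm² at which alkalinization begins. Run the eight compounds at 0.05 mW/mm² as planned, and express each plateau relative to vehicle.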